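**Background.** At a freshly repaired DNA break in yeast, new histones arrive, yet the acetyl mark that identifies them barely rises. Enzymes called sirtuins probably erase it too quickly, since inhibiting them with nicotinamide uncovers a brief peak. Any marker of newness will undercount arrivals if it disappears before it is measured.

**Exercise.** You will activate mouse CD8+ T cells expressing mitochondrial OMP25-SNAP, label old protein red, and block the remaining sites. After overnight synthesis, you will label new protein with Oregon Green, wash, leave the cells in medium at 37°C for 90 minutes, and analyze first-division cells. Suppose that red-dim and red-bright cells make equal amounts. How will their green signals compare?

**Solution.** Marking and measuring are separated by an interval in which removal continues, so whichever group removes faster will appear to have produced less. The green label corresponds to the acetyl mark, and mitophagy, which delivers it to lysosomes, corresponds to the sirtuins. The analogy cannot say which subset clears faster, but here it is known to be the red-dim cells. Expect them to be less green, falsely suggesting lower synthesis.

Unlike the yeast mark, your label is applied at a moment you choose, so you can read it before much is lost. Wash two or three times at 4°C, hold on ice and acquire immediately. Treat any warm rest as a degradation chase: incubate aliquots with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. A dim population that emerges with time and shrinks with the drug indicates clearance.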